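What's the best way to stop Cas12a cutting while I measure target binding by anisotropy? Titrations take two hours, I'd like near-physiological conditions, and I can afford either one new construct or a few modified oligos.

Spend the money on a RuvC-dead construct: D832A for LbCas12a, D908A for AsCas12a or D917A for FnCas12a. It blocks both target and trans cleavage while letting you keep magnesium, which affects binding.

1. Preassemble the protein with a slight excess of crRNA for 15 minutes.
2. Titrate into 1 to 2 nM labelled target in 20 mM HEPES pH 7.5, 150 mM KCl, 1 to 2 mM magnesium chloride and 0.01% Tween 20.
3. Reread to confirm equilibrium, and use a quadratic fit, since binding may be subnanomolar.
4. Run the highest-concentration sample on a denaturing gel after two hours to confirm it's intact.

I'd skip phosphorothioate oligos, since protection is often incomplete and the cut site can shift. Substituting calcium isn't a dependable block for Cas12a either.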